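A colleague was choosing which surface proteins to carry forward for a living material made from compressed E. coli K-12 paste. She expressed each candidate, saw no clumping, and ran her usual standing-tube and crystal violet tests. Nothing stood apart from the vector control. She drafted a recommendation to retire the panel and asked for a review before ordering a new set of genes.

The order should wait, because her screen could have rejected exactly the proteins she needs. It tested whether floating cells gather into sinking clumps and whether cells accumulate on plastic. A protein can fail both tests and still hold compressed cells together.

She should pack the cells and time their release. For each candidate and the control, she can centrifuge 5 mL of late exponential culture, adjusted to OD600 0.5, at 3,200 × g for five minutes. The identical tubes then go straight onto a 33 rpm roller with the liquid retained and the pellets unbroken. She should sample the top for OD600 at intervals over two hours, in at least three independent experiments.

Multiplying each time interval by its mean OD and summing gives a score to compare by ANOVA and Tukey's test. Candidates scoring below the control deserve a trial in the paste, provided total OD matches after final resuspension, since lysis or poor growth also lowers scores. How often this rescues a candidate is unknown, but she already has the strains to find out.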